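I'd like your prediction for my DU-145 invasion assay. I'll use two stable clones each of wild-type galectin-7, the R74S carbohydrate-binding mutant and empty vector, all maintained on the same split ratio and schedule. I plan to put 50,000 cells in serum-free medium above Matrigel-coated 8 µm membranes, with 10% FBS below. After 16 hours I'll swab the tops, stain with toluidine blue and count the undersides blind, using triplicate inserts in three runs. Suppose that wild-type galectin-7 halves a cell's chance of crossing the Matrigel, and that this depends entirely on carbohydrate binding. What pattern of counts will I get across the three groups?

I'll start with whether the counts can stay proportional to the chance of crossing. Assuming 24-well inserts, 50,000 cells cover about 0.3 cm², making roughly a full monolayer over some 30,000 pores. If roughly 1 to 10% invade in 16 hours, I get 500 to 5,000 cells underneath. That leaves most cells above, most pores unused and room on the underside, so I don't expect saturation to hide a twofold difference.

I also wonder whether the serum gradient runs out. Small molecules will partly equilibrate overnight, but serum proteins must diffuse through the gel and then millimetres of medium, which takes many hours to days. Some gradient should persist, and any decay is shared by all three groups.

Could different growth rates imitate an invasion effect? DU-145 cells double in roughly 30 to 35 hours, so even in full serum they would increase only about 1.4-fold in 16 hours. Here they start serum-free and reach the serum-rich side only partway through. A line that stopped dividing altogether would fall to about 0.7 of control at worst, and a 20% slower growth rate would shift counts by only about 7%. Clones that stay on the same split ratio and schedule are unlikely to differ much more than that. Growth is therefore too small an effect to create or erase a halving.

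I predict that both wild-type galectin-7 clones will give about half the empty-vector count, while both R74S clones will sit near the empty-vector level, taking the mutant as expressed comparably and lacking the relevant carbohydrate binding. Normalised to vector, that is roughly 1 for vector, 0.5 for wild type and 1 for R74S. For example, 100 cells per field with vector would correspond to about 50 and 100, with some scatter between clones.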